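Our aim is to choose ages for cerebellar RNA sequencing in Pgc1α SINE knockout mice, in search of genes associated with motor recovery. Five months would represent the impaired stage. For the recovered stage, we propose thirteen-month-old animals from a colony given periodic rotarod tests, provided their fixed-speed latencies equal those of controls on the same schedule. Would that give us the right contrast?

Work backwards from the gene list. It can describe recovery only if the older mice have recovered. That label would rest on equal latencies, so it is justified only if mice that remain impaired would give unequal ones.

This condition fails. Knockouts of this line with rod experience match similarly trained controls at every fixed speed, even beyond a year, while being impaired on a rapidly reversing rod that is new to them. Recovery and persistent impairment therefore predict the same outcome on your selection test. You could end up sequencing two impaired groups and calling their age differences recovery genes.

The selection test must be one on which those predictions separate. Before collecting tissue, give the older knockouts and controls two runs at 10 rpm, each capped at 5 minutes, with a change of direction about every 15 seconds. Rerun their usual protocol at that age, and enter both results and all previous training in the sample records.

Expect the knockouts to fall earlier on the reversing rod. Unless they pass it, drop the label "recovered" and design the sequencing as a comparison of genotype effects at two ages.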